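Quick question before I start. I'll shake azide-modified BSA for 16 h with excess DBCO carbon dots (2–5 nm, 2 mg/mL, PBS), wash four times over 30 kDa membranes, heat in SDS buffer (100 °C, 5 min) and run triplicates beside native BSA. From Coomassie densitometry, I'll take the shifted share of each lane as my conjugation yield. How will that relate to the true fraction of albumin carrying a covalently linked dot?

Albumin binds many things, so the first possibility to weigh is that dots adsorb without clicking. Your 30 kDa washes would retain such complexes, and perhaps the larger free dots too. To inflate the yield, though, adsorption would have to survive boiling in SDS and then electrophoresis. That treatment unfolds albumin, destroys its binding pockets and coats it with detergent, so I would expect little to persist. Free dots should contribute little to a protein stain, and the membranes retain conjugated and unconjugated BSA alike.

Next is whether a linked dot moves the protein enough. As a rough estimate, a 2–5 nm carbon particle weighs about 4–60 kDa, against 66 kDa for BSA. Its charge makes the exact mobility hard to predict, but most conjugates should separate from the parent band, probably as a smear. The small azide linkers alone should shift it much less. A large underestimate would require most conjugates to carry just one of the very smallest dots, which is unlikely with that size range and excess dots over 16 hours.

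Finally, dots bearing several DBCO groups could bridge albumins and produce material near the well. Those albumins still carry covalent dots, and Coomassie approximately tracks protein mass, so they count correctly provided you include them. Excess dots also work against networks large enough to be lost, and modifying a few residues should change staining only modestly.

Your shifted share should therefore be a reasonable estimate of the true fraction of albumin carrying at least one covalently linked dot, within ordinary densitometry error. Integrate the whole shifted region, including the top of the gel, stay within the stain's linear range, and subtract the dimer and oligomer share already present in the native BSA lane.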